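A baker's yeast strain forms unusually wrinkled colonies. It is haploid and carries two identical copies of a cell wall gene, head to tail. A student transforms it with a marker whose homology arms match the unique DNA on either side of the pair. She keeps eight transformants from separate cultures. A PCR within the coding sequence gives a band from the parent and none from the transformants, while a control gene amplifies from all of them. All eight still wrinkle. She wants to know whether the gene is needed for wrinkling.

What a transformant can tell us follows from the recombination event that made it.

Start with a marker whose arms lie inside a repeated unit. It can replace either copy and leave the other working. Suppose one copy drives the trait and accounts for a share q of recovered insertions. The chance that n independent clones all leave it intact is (1 − q)^n. Identical sequence does not guarantee that q is one half, and as q approaches zero, that chance approaches one. With such a construct, many unchanged clones cannot establish redundancy, and each insertion must be assigned to a copy.

Now apply the same reasoning to this student's construct. Its arms lie on either side of the whole pair. One crossover occurs before the first copy and the other after the second, so a correct replacement removes both. There is no choice between copies and therefore no q to estimate. The coding sequence PCR agrees, since a surviving copy anywhere in the genome would have supplied a template, and the control band shows that the DNA could be amplified.

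The ordinary deletion analysis therefore applies.

1. Confirm both ends of the replacement, pairing a marker primer with a chromosomal primer beyond each arm.
2. Plate the parent and several independent deletants at equal density on the same batch of medium, because crowding and nutrition affect colony shape.
3. Score wrinkling at matched colony age and size, with strain names hidden.
4. Repeat on separate days, and report the difference from the parent with its uncertainty.

If the deletants continue to match the parent, she can conclude that the gene is not required for wrinkling under these conditions, although an effect too small for her scoring remains possible. Her next experiment should address another candidate.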